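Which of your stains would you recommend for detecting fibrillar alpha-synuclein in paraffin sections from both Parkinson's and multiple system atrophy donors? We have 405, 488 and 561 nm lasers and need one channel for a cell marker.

I don't have a product range of my own, but my first choice would be the oligothiophene h-FTAA, excited at 488 nm. Dyes in this family label both Lewy pathology and the glial cytoplasmic inclusions of multiple system atrophy (MSA), and they work on paraffin sections.

As a starting point, dewax, rehydrate and do citrate retrieval, then complete the antibody staining. Apply about 3 µM dye in PBS for 30 minutes at room temperature, wash, and mount in aqueous medium. Avoid formic acid, which disrupts the fibrils that the dye binds.

Put your marker on 561 nm, using TPPP/p25 for oligodendrocytes, or MAP2 or tyrosine hydroxylase for neurons. Because h-FTAA emits well into the red, scan sequentially and check a dye-only slide in the marker channel. If there's crosstalk, move an abundant marker to 405 nm.

There are three good alternatives:

- pFTAA also works at 488 nm and has greener emission, so it's easier to separate from a weak red marker.
- Amytracker dyes from Ebba Biotech are related probes and are convenient if you want something ready to use. Ask which variant has been tested on both diseases in paraffin.
- Thioflavin S is cheap and adequate for classic Lewy bodies, but less dependable for small or glial inclusions.

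None of these is specific for alpha-synuclein, and older donors often have tau and Aβ deposits too, so confirm with a pS129 alpha-synuclein antibody on an adjacent section. Include an unstained section to identify lipofuscin.

Pilot one known positive case of each disease before fixing your settings. Parkinson's and MSA fibrils differ in structure, which can change the dye's brightness and spectrum, so compare inclusion counts rather than raw intensity.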